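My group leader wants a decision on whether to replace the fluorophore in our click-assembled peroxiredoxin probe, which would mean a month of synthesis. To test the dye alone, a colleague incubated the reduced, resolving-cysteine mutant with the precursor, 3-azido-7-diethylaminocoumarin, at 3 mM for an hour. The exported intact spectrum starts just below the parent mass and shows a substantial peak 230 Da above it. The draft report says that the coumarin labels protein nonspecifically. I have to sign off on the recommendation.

I need to repeat the control with the corresponding aminocoumarin before condemning the dye. The precursor carries a reactive group that our finished triazole probe lacks. A reactive cysteine can attack an aryl-type azide without copper or alkyne, releasing nitrogen and leaving a sulfenamide. The predicted shift is 258.28 − 28.01 = +230.27 Da, which matches our peak. Reaction with the coumarin itself would instead be indicated by +256 Da.

The export may also hide a product. I will reprocess well below the parent and look for sulfur loss at −32.06 Da, keeping it separate from dehydroalanine at −34.08 Da. Both azide-related peaks should be missing from vehicle-treated and thiol-blocked protein. If softer source settings shift signal from −32 to +230 Da, some adduct is probably fragmenting, and the report understates how much reacted.

The precedent covers only one unusually reactive cysteine, and says nothing about micromolar labeling, so I will let our own controls decide. If the amine leaves the protein unchanged under matched conditions, this spectrum gives no reason to replace the fluorophore.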